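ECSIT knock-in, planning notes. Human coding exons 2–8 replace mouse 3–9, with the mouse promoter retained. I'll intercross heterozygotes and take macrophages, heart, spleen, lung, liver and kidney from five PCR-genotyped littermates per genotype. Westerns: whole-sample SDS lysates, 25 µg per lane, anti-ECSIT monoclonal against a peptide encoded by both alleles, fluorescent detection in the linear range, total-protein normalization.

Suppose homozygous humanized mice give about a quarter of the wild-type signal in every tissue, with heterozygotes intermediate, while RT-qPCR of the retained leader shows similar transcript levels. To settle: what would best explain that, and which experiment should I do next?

A weaker band from a humanized allele first raises the question of whether the antibody recognizes both proteins equally. Here it would have to bind human ECSIT about a quarter as well. The peptide is encoded by both alleles, however, and SDS denaturation largely removes differences in how folding presents it, so a fourfold recognition bias is unlikely. Whole-sample lysis also makes loss into an insoluble fraction unlikely, and linear detection with total-protein normalization supports reading the signal as abundance.

Similar leader levels argue against reduced transcription or substantial transcript decay. The leader assay does not show that the downstream exons are joined correctly, so mis-splicing remains possible. To explain the result, though, roughly three quarters of the transcripts would have to be unproductive yet remain stable in every tissue. That is less likely, and RT-PCR across the coding region would check it cheaply.

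This leaves less protein made per transcript or faster removal of the protein. Intermediate heterozygotes, expected at roughly 60–65% of wild type, and a uniform deficit across tissues suggest a property intrinsic to the allele or its product. The retained leader makes a large change in translation initiation less likely, whereas an altered amino acid sequence could readily affect folding or association with mouse partners in complex I assembly.

The best explanation is a real, post-transcriptional reduction in ECSIT, most likely because the human protein is less stable in mouse cells. The next experiment is a cycloheximide chase in wild-type and homozygous humanized macrophages, sampling at about 0, 1, 2, 4 and 8 hours and normalizing each genotype to its own starting signal. Faster loss of the human protein would support instability. If both decay similarly, or too slowly to compare while the cells remain healthy, metabolic pulse-chase labelling would distinguish reduced synthesis from rapid loss of newly made protein.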